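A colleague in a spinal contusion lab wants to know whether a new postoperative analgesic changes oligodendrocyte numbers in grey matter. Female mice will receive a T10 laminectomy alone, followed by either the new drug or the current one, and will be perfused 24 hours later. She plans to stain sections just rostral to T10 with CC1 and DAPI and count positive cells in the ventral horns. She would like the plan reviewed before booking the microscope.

The combination of CC1, mouse grey matter and a 24-hour endpoint deserves a moment's thought. One day after a contusion, neurons near the lesion show up in the CC1 channel and can be mistaken for oligodendrocytes. That signal follows injury to the cord, however, and these animals receive only a laminectomy. They are equivalent to surgical shams, in whose grey matter CC1 identifies oligodendrocytes properly. Her choice of marker is sound, and the work can follow the ordinary routine.

She should first assign mice to the two drugs at random and spread both groups across surgery days. Perfusion, post-fixation time and section thickness should be the same throughout, because differences in processing can change how many cells are detected.

Next, she should take evenly spaced sections from a random start, covering the same spinal level in every mouse. Both groups belong in each staining run, together with the lab's usual no-primary slide. Exposure should be set once and then left alone.

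With the slides coded, she should outline each ventral horn by a fixed rule, such as all grey matter ventral to a horizontal line through the central canal. She can then count each DAPI nucleus enclosed by CC1-positive cytoplasm, applying one consistent rule to cells that touch the boundary.

For each mouse, she should divide the summed count by the summed area examined. Those per-animal densities are the values to compare, since sections from one cord are not independent replicates. She should give the difference between drugs with a confidence interval, which will show how large a change the data leave room for if the groups look similar.

The plan needs no additional identity marker. She should book the microscope and report the CC1-positive cells as oligodendrocytes.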